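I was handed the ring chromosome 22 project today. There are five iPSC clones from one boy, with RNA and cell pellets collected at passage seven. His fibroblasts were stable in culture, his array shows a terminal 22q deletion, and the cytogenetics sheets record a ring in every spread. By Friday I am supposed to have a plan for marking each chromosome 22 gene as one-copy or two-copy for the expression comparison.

I could copy his breakpoints across, but they describe fibroblasts. In iPSCs the ring may have lost or rearranged large pieces and still appear in every spread, so those sheets cannot settle dosage.

I need a SNP copy-number array on each passage seven pellet, since sibling clones can diverge. After calibrating on known regions, I'll convert each segment's log2 ratio L with C = 2 × 2^L and label only segments that fit one or two copies within noise. I'll reuse his breakpoints wherever a clone's own DNA confirms them.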